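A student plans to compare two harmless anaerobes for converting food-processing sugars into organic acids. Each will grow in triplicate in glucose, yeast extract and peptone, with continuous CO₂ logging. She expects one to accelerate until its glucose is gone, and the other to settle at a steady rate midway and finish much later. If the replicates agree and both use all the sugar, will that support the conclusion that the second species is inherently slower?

It will show that the second species is slower in that broth. To see why the stronger claim needs another experiment, consider how the curves arise.

The CO₂ rate is r = qX, where X is biomass and q is output per unit biomass. While cells have everything they need, q is roughly constant and X = X₀exp(µt). Thus ln r rises in a straight line with slope µ, until glucose runs out and the rate collapses.

Now let another nutrient run short first. Growth slows, but existing cells can keep fermenting, so r flattens and the glucose still disappears. Every replicate receives the same broth and meets the same shortage. Neither agreement nor complete sugar use can therefore show that the medium was sufficient. Falling pH does not identify the limit either, because acid accumulates in both cases.

Iron shortage produces just this plateau in *Clostridium ljungdahlii* grown on yeast extract, tryptone and fructose, where correcting it roughly halves batch time. In her species it is a possibility to check as follows.

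1. For each species, split one actively growing preculture into four cultures, so that all share a history.
2. Leave two plain, and give two a trial dose of 20 µM iron(II). Ammonium iron(II) sulfate hexahydrate weighs about 392 g/mol, so this takes about 8 mg/L.
3. Log CO₂ and measure OD, pH and glucose regularly until every batch finishes. Look for a sustained plateau with sugar present, as opposed to a brief dip.
4. If iron brings an earlier finish or higher OD, repeat with iron(II) chloride to exclude an effect of ammonium or sulfate. If the plateau only shortens, try more iron.
5. If nothing changes and the plateau persists, iron alone is not the limit. Test buffering, product inhibition and other nutrients.

She should add these cultures to the plan and rank the species under conditions in which both accelerate until their sugar runs out.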